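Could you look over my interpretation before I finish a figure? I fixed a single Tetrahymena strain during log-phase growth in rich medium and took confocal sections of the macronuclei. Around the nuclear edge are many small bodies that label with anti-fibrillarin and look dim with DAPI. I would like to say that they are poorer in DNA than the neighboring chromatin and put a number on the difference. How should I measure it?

Your reading is reasonable, and you can use the images you have. DAPI does mislead in Tetrahymena during conjugation, when developing macronuclei form Pdd1p-positive heterochromatin bodies. Those look dim despite probably concentrating DNA, so they call for an anti-DNA antibody backed by in situ hybridization. A single strain growing in rich medium is not mating and has no developing macronuclei. Fibrillarin identifies your structures as nucleoli, which really are comparatively DNA-poor.

Draw your regions from the fibrillarin signal in individual sections. If you use DAPI to define the nucleus, make sure the outline includes the dim pockets along its edge. Record mean DAPI intensity in the nucleoli, in adjacent fibrillarin-negative chromatin and in a blank part of the field. Subtract the blank from the other two values, then divide the nucleolar value by the chromatin value. Summarize by cell, expecting a ratio under 1.

Label the axis as relative DAPI intensity. In the legend, call the nucleoli DNA-poor rather than DNA-free, because they contain the ribosomal RNA genes.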